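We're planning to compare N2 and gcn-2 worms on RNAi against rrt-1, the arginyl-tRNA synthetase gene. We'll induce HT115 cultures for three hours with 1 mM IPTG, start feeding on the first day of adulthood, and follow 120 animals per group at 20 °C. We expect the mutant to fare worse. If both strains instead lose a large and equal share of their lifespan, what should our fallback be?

Larval arrest is the usual fear with this target, but your animals will have finished developing before they meet the bacteria.

I'd look instead at how hard you're hitting a process that every animal needs. Protection probably has a limited reach: it can offset a moderate deficit, but a deep one is fatal on much the same schedule whether or not the protection is there.

Your N2 worms have GCN-2 to help them through a shortage of charged tRNA, and the mutants don't. At 1 mM, expect both to lose around 40% of their lifespan regardless. You could easily take that as evidence that GCN-2 is irrelevant, or waste a month trying to silence the gene harder.

Your fallback should be less IPTG. Maximal rrt-1 knockdown hides this mutant's sensitivity, whereas at 0.25 mM you can expect it to live some 10–15% less than N2. That concentration isn't an established optimum, so pilot it beside 0.1 and 1 mM, keeping your three hours and a constant bacterial density. Begin with the same concentration in the plates as in the culture, since 1 mM agar could bring strong knockdown back.

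Take the dose that shortens N2 lifespan by about 15–20%, and repeat the comparison there, with empty vector induced identically for both strains. Confirm by qRT-PCR that silencing is comparable, then test the treated curves by log-rank and compare each strain's loss relative to its own control.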